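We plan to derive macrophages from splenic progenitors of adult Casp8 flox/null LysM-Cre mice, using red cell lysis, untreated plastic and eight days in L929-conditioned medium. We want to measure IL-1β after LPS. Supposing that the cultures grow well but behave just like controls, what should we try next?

**Best answer:** You'd be propagating a costly change, and that rewards whichever cells lack it. Yeast living on a split essential gene can regain the whole protein overnight without selection, probably as recombinants outgrow the rest.

Your single excision may kill progenitors early, leaving undeleted cells and a false negative. For spleen that's a suspicion, so first blot the cultures for caspase-8.

If it's still there, try flox/flox LysM-Cre donors and 100 ng/mL recombinant M-CSF together. With marrow, this can produce deleted macrophages without necroptosis rescue, possibly because loss comes later. Don't add necrostatin-1 throughout, since it suppresses much of the cytokine phenotype. Success varies by lab, so run marrow alongside spleen and confirm deletion in both by PCR and immunoblot.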